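# Raising ammonium to grow more *Nitrososphaera viennensis*

In fed-batch *N. viennensis* cultures given 10 mM total ammonium but only 2 mM pyruvate, cell numbers stop rising while ammonia oxidation continues. Expect a plateau near 2 × 10⁸ cells/mL from about 6 mM nitrite onward. Nitrite hides the stall, so a late harvest can contain roughly 40% fewer cells than it predicts.

Cell numbers rise again when pyruvate is raised and slow continuous feeding with fresh medium begins. Pyruvate scavenges reactive oxygen species, and running short of it is a possible explanation that has not been shown. Fresh medium could instead be supplying scarce metals or diluting an inhibitor, in which case pyruvate alone would fail. Nitrite toxicity is unlikely.

Before the plateau, nitrite is a good guide in batch and fed-batch cultures, at about 3.4 × 10⁷ cells/mL per mM. Whether the stall occurs in fed-batch with proportionally more pyruvate, with catalase or in other archaea is not established.

What to do depends on the situation:

- **When raising ammonium,** supply 1 mol of pyruvate per 2 mol of ammonium, counting all feeds. This ratio is workable in routine batch and continuous culture, but is not a known minimum. Routine medium includes 2 mM NH₄Cl, 1 mM sodium pyruvate, 7.5 µM FeNaEDTA and trace elements, at 42°C and pH 7.5. Gas reactors with air containing 0.5% CO₂, since plain air slows growth and 2% leaves more ammonium unused in continuous culture.
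- **When estimating a harvest,** measure cells as well as nitrite, especially late in the run. Extracted DNA calibrated against 16S qPCR is a workable measure, at about 3.4 fg per cell.
- **When feeding continuously,** recalibrate yield at each dilution rate. With 2 mM ammonium feed, cells can exceed the batch prediction by up to about 80%, near 0.035 per hour. With 10 mM feed, start near 0.005 per hour. At 0.01 per hour, even with 5 mM pyruvate, expect half the ammonium to go unused and density to fall back to about the plateau level.
- **When cells level off while nitrite rises,** split the culture into replicate tubes containing ammonium: untreated, pyruvate restored to 1:2, and trace elements plus iron. Follow cells and nitrite for several days. Scale up whichever addition restores growth. If untreated tubes also grow, examine reactor conditions. If none grow, try both additions together, then fresh medium.

If you cannot run that check on a 10 mM culture, bring total added pyruvate to 5 mM and feed fresh medium containing 10 mM ammonium and 5 mM pyruvate at about 0.005 per hour. Plan the harvest on your last measured cell density, or on the plateau density if you have no count.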